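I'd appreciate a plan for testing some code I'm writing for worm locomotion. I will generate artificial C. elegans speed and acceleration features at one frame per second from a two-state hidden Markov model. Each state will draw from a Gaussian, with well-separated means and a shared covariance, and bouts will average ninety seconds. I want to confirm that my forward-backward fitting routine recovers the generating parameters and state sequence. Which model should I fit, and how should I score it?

Fit a two-state model with Gaussian emissions and a shared covariance. On centroid tracks from live worms at one frame per second, experience says Gaussians give states lasting only seconds, and Student's t is the usual remedy. Your features will be drawn from Gaussians, so Gaussian emissions are correct by construction.

1. Generate sequences long enough to contain many bouts, with a switching probability of 1/90 per frame, and save the true labels.
2. Start the two means at different values, for example from k-means clustering.
3. Iterate forward-backward, updating the means, shared covariance and transition probabilities until the log-likelihood levels off. It should never decrease beyond rounding error.
4. Match fitted states to true states by mean speed, since their numbering is arbitrary.
5. Compare the fitted parameters with the generating values, and calculate the fraction of frames labeled correctly.

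With well-separated states, nearly every frame should be right, and parameter errors should shrink as the sequences lengthen. If you see that, count the Gaussian routine as passing the test.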